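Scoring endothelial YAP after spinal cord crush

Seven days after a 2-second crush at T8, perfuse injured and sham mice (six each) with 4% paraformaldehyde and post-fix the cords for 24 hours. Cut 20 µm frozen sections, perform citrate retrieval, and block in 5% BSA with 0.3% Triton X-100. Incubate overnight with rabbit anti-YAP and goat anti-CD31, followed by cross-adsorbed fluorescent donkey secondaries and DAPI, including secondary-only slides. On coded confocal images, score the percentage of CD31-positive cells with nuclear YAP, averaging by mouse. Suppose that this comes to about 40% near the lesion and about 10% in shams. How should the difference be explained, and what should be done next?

I first ask whether the reagents treat injured cord differently. The lesion contains leaked mouse IgG and autofluorescent macrophages, while BSA can carry bovine IgG that anti-goat secondaries recognise. Cross-adsorption limits the mouse IgG problem, and secondary-only lesion sections would expose all three. None should readily produce a selective nuclear signal.

Next I consider whether processing could move or unmask YAP. Crushed vessels may perfuse poorly, delaying fixation, but the cord is thin and receives 24 hours of post-fixation. Citrate and Triton then act on crosslinked protein, equally in both groups. Modest intensity differences are plausible, but I would not expect them to quadruple nuclear scoring.

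My last concern is whose nuclei I am counting. Pericytes, reactive astrocytes and leukocytes crowd injured vessels, and some leukocytes express CD31. Misassigned cells would have to make up about a third of those scored, all YAP-positive, to turn 10% into 40%. That is unlikely with confocal optical sections and attention to vessel shape, although projections through the full 20 µm would invite errors.

I would read this as a real increase in endothelial nuclear YAP, consistent with vascular remodelling at day seven, when loosened junctions, altered matrix and VEGF all favour nuclear entry. Next I would confirm endothelial identity with ERG, and check proliferation with EdU and YAP activity with Ccn1 or Ccn2 transcripts. Inducible endothelial Yap deletion, allowing for compensation by TAZ, would then validate the staining and test whether YAP drives revascularisation.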